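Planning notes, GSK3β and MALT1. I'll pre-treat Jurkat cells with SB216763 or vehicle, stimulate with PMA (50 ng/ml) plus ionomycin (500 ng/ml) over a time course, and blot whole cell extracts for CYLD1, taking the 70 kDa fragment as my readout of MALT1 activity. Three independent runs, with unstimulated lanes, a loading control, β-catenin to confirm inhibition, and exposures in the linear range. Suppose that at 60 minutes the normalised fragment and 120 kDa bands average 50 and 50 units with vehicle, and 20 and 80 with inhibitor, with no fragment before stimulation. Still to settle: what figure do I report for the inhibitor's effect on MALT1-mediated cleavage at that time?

I first need to consider whether SB216763 simply lowered the amount of CYLD1 available, since less substrate would give less fragment even with MALT1 unchanged. To explain a fall from 50 to 20 units, the pool would have to shrink by about 60%. But intact protein plus fragment totals 100 units in both conditions, and the intact band rises by exactly the 30 units that the fragment loses. That is the pattern I expect from reduced cleavage, and my unstimulated lanes give a direct check on starting levels.

Adding the bands assumes that the 70 and 120 kDa species transfer and are detected comparably. The matching loss and gain support that, and the fragment-to-fragment comparison does not depend on it anyway. With linear exposures and no fragment before stimulation, I have no baseline to subtract.

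The cleaved fraction is therefore 50/100 with vehicle and 20/100 with inhibitor. I'll report that SB216763 reduced MALT1-mediated CYLD1 cleavage by 60% at 60 minutes, from 50% to 20% cleaved, or to 0.4 times the vehicle level, giving the spread across my three runs.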